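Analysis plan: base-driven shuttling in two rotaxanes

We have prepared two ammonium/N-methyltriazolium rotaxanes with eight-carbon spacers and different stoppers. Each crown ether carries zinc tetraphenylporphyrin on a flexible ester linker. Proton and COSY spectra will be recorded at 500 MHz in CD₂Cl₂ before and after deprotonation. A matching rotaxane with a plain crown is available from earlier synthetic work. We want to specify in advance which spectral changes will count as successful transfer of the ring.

We predict that N–CH₃ will move downfield by roughly 0.6 ppm. Borrowing the upfield criterion from plain shuttles would make us reject a working switch. The protonated dication is probably the more tightly folded state, with the porphyrin shielding the vacant triazolium. Shuttling loosens that contact and can remove more shielding than the crown supplies.

Ring transfer will therefore be scored independently of the methyl. With Δδ defined as δ(deprotonated) − δ(protonated), we expect about +1.5 ppm for the triazolium C–H, +0.7 ppm for its adjacent CH₂, and −1.2 ppm for the CH₂ groups flanking the ammonium. Agreement among these will count as success.

The plain-crown compound will be switched under identical conditions, and its methyl should move upfield. Opposite directions would implicate the porphyrin. We will also list changes of 0.1–0.4 ppm far from either station as possible signs of folding.

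Because the folding explanation rests mainly on calculations, we will present it as likely and treat the sign of the methyl change as a firmer prediction than its size.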